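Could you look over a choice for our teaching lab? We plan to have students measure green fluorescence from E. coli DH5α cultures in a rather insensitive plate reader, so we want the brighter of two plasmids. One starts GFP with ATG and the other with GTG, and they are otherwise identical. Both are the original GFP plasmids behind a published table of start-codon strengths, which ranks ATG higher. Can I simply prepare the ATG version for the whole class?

Yes, prepare the ATG version.

A table like this becomes unreliable when you carry its numbers to a different gene. In DH5α, strengths relative to ATG vary among plasmid-borne GFP, RFP and lacZ, and the unusual codons change rank. CAA gives no detectable GFP but outperforms GTG in lacZ, even behind identical upstream sequences. Someone tuning a new gene should therefore measure codons on that gene, or randomize its start and screen for output.

You are using the table's own GFP plasmids in DH5α, and you only need to know which is brighter. ATG beats GTG there, as it does in the other two reporters. A codon panel or a library would add nothing to this decision.

1. Transform DH5α with the ATG plasmid and plate on the appropriate antibiotic. Transform a second aliquot with a nonfluorescent vector to provide a background control.
2. Grow a single colony of each and freeze glycerol stocks, so that every class starts from the same material.
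3. Streak fresh plates before the practical, and start overnight cultures from single colonies.
4. Grow the class cultures in the medium and at the temperature recommended for the plasmid, adding inducer if its promoter requires one.
5. Have students load equal volumes of GFP culture, control culture and sterile medium into a black plate with a clear bottom.
6. Read optical density and fluorescence, with one gain setting for all wells.
7. Subtract the medium blank from both readings, divide fluorescence by optical density, and then subtract the corresponding value for the control cells.

Leave the GTG plasmid in the freezer and run the practical with ATG.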